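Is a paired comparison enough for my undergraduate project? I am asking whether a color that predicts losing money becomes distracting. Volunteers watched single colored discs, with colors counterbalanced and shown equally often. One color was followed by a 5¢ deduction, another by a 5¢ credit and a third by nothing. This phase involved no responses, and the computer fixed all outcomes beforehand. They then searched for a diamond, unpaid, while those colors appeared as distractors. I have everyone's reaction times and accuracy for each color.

Yes, go ahead with the paired comparison of loss and neutral distractors. Calculate each volunteer's mean correct reaction time in both conditions, test the differences, and report their average with a confidence interval. Check the gain color the same way, and inspect errors for a trade between speed and accuracy.

Loss training becomes hard to interpret when finding a color averts a bigger deduction. Attending to it then saves money, and apparent capture by loss may be capture by relative reward. Such search tasks call for moving the loss onto correct responses, scoring misses as zero and balancing successful selections.

Your volunteers made no training responses, and their outcomes were predetermined. Noticing a disc faster could not save them a cent, and there are no unequal counts of correct responses to repair. Your neutral color also received the same exposure, so it is a suitable baseline.

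Describe the result as concerning a signal of small monetary loss. If the difference is not significant, a Bayes factor can help distinguish evidence of no slowing from inconclusive data.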